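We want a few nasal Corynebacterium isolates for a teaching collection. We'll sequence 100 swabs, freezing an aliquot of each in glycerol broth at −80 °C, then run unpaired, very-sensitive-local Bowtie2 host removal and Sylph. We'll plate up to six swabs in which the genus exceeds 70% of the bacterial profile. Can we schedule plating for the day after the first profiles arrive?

People often worry about viability during the wait, but corynebacteria keep well in glycerol at that temperature. You are also making a decision from heavily screened data, and screening can tip weakly supported detections into absence. With your settings, nasal species counts can drop by roughly two-thirds, possibly through lost bacterial reads and possibly through the removal of false calls.

That may well happen in your profiles, but it falls mainly on rare species and leaves overall composition nearly unchanged. A genus that makes up over 70% of a profile is plentiful under either filter. Even if two candidates swapped places, both would be good sources of isolates, and nothing you want depends on the length of the species list.

Go ahead with the single filtering run, choose your swabs from those profiles, and plate them the next day.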